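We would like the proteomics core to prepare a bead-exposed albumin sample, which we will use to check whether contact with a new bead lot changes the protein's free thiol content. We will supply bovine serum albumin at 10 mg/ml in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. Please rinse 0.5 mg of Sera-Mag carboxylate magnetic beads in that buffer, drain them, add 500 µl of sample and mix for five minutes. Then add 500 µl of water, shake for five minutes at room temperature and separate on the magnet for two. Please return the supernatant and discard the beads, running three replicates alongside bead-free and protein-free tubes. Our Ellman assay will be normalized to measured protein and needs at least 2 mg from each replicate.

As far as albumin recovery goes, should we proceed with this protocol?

Each tube starts with 5 mg of albumin and needs to return 2 mg, so the 0.5 mg of beads would have to remove six times their own weight in protein before the assay ran short. Adsorption stops once the available surface is covered. Even if I generously allow the beads to hold a fifth of their weight, they would take only 0.1 mg, and longer mixing would not raise that ceiling.

The way I could imagine losing much more is by aggregation, since these are the beads used in SP3 cleanup, where protein piles onto other protein and surface area no longer sets the limit. That requires a precipitating condition, usually a large addition of ethanol or acetonitrile. Here the addition is water, which leaves albumin at 5 mg/ml in 125 mM MES with 0.5% of each detergent. I expect it to remain comfortably soluble.

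I also see little to attract it to the beads. At pH 6.0, albumin is above its isoelectric point, any bound SDS makes it more negative, and the carboxylate surface is negative too. Dilution leaves the ratio of detergent to protein unchanged. MES is a common buffer for coupling proteins to these beads, but there is no carbodiimide present to drive that reaction.

That leaves handling. Two minutes on a suitable magnet should clear a milliliter of this thin solution, and leaving even 100 µl behind to avoid the pellet would cost only 0.5 mg. The core would need to return little more than 400 µl to meet your requirement. Your bead-free tubes will show ordinary transfer losses, and normalizing to measured protein will account for small differences between replicates.

I expect well over 4 mg in each supernatant, and I am very confident you will have the 2 mg you need. Proceed with the protocol as written.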